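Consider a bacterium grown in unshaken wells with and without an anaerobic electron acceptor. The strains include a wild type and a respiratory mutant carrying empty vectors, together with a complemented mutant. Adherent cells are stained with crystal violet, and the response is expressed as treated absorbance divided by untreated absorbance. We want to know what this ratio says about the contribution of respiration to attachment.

Let untreated wells contain bottom stain B and air–liquid ring stain R. If respiration multiplies only the oxygen-poor bottom by k, the pooled ratio is

(kB + R)/(B + R) = 1 + f(k − 1), where f = B/(B + R).

With k = 3 and R = B, this equals 2. Should a vector raise R to 9B, it becomes 1.2, although the bottom responds identically. The total alone therefore cannot determine k. Image and score each region before dissolving anything, and include plasmid-free wild type and mutant to reveal whether the vector shifts R.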